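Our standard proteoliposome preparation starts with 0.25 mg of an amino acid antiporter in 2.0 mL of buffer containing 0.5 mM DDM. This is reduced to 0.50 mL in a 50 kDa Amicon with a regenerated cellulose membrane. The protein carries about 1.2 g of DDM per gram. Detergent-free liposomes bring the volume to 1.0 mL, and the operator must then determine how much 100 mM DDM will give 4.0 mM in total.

Each type of concentrator retains its own share of free detergent, which varies with starting concentration and cannot be deduced from micelle mass and cutoff.

1. Confirm the device, because dilute DDM accumulates in this Amicon yet passes almost freely through a PES Vivaspin with the same rating. Use a retention factor of about 0.6 here, or zero for that Vivaspin.
2. Apply free DDM = initial × [1 + factor × (fold − 1)] to allow for partial retention. This gives 0.5 × (1 + 0.6 × 3) = 1.4 mM, or 0.70 µmol in 0.50 mL.
3. Include bound DDM, since it travels with the protein. At 511 g/mol, 0.30 mg is 0.59 µmol, making 1.29 µmol altogether.
4. Divide the shortfall by stock concentration minus target concentration, because the stock adds volume. Thus (4.0 − 1.29) µmol / 96 mM gives about 28 µL.
5. Verify the factor with an identical protein-free spin, as it is only a starting estimate. The DDM in retentate and filtrate should add up to that in the feed. Assay the protein sample too when material allows.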